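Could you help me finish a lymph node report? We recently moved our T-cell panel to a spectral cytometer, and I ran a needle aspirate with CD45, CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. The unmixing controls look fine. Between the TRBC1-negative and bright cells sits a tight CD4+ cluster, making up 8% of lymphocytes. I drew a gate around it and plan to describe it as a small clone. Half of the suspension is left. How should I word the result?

Hold off on calling it a clone. TRBC1 used alone commonly produces spurious dim subsets, including in benign samples, and good unmixing does not establish clonality. Your cluster looks uniform partly because you selected it by its TRBC1 intensity.

Restain the remaining suspension with TRBC1 and TRBC2 in one tube. Exclude γδ cells, then define the suspect population using CD2, CD3, CD4, CD5, CD7 and CD8. Collect at least 200 events in that gate and plot the two isoforms against each other, checking that background T-cells form two clear groups.

Divide the TRBC2-positive count by the TRBC1-positive count. A ratio below 0.18 or above 5.7 indicates restriction, although you should verify those limits with controls on your new instrument. If surface CD3 or TRBC remains weak or absent, repeat with cytoplasmic staining.

Meanwhile, write: "A TRBC1-dim subset represents 8% of lymphocytes. It may be a staining artefact and is indeterminate for clonality. Dual TRBC1/TRBC2 staining is recommended." Avoid calling it benign, because a real clone can also stain dimly.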